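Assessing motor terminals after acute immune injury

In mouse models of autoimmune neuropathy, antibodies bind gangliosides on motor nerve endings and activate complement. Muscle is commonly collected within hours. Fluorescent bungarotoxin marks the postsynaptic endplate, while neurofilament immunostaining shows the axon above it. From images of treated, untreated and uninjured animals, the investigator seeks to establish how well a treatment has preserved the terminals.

A cytoskeleton can be broken before it is removed. Six hours after anti-GM1 and complement, neurofilament may persist as brightly stained fragments. Measurements of presence, area or intensity count this debris as surviving axon and can conceal a treatment effect entirely.

Preservation is therefore judged by continuity. Criteria are fixed on pilot tissue, and at least 100 endplates per animal are selected by bungarotoxin alone. An observer unaware of treatment inspects each z-stack and records the terminal as normal if continuously branched, fragmented if in disconnected pieces, or absent if unstained. The primary outcome for each animal is:

Percentage normal = 100 × normal / (normal + fragmented + absent).

All three classes are reported. Confidence depends on nearly uniform normal scores in uninjured muscle, agreement between blinded observers, comparable antibody binding, and consistency with complement deposition and breathing.

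Signal measurements remain suitable where injury clears neurofilament. Why some injuries leave fragments is unsettled and the evidence is sparse, so each new antibody, strain, dose or interval requires its own pilot.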